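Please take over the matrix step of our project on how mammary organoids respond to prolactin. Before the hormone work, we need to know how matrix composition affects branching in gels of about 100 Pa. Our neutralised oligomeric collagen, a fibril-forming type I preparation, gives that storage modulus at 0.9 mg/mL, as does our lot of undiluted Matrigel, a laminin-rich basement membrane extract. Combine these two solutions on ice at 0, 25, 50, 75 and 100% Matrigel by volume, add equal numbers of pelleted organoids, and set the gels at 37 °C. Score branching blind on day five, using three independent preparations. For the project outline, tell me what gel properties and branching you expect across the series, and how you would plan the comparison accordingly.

Mixing two solutions that each set at 100 Pa appears to hold stiffness constant, but each also dilutes the other. The midpoint contains 0.45 mg/mL collagen and half-strength Matrigel, which assemble into different networks. From general knowledge of these materials, the modulus of each rises roughly with the square of concentration, sometimes more steeply. Adding their contributions on that basis gives about 100, 63, 50, 63 and 100 Pa across the series.

Interaction between the networks could fill that dip, since Matrigel can support collagen fibrils and alter their assembly. Yet reinforcement is most plausible when one component is added without diluting the other. At 75% Matrigel, collagen is only about 0.23 mg/mL, while at 25%, Matrigel is around or below its usual gelling limit. Softer mixtures are therefore likely, although the depth of the dip is uncertain. Liquid carried over with the pellets and premature setting are lesser concerns, since equal pellets affect all groups similarly and mixing is on ice.

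Known mammary organoid behaviour suggests more protrusive, invasive outgrowth in collagen and rounded cysts or buds in Matrigel, with elongated branches plausible in mixtures given suitable growth factors. A branching peak in the middle would thus look like an ideal composition while coinciding with the lowest stiffness. Very weak gels might also let organoids settle and spread on the dish. Blind scoring and independent preparations would reproduce these effects without separating them from composition.

The outline should predict a U-shaped stiffness profile and, more tentatively, the most organised branching in the mixtures. Before organoids are committed, all five formulations should be measured by rheometry after setting at 37 °C. Any soft mixture should then be reformulated with a more concentrated collagen stock, keeping its Matrigel fraction fixed, until it reaches about 100 Pa. The day-five comparison should use those matched gels, reported by the final concentration of each component.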